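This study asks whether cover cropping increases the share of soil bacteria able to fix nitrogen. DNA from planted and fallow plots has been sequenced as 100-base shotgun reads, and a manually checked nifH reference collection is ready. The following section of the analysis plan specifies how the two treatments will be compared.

We will count nifD and nifK alongside nifH, after confirming their co-occurrence in reference genomes. Short fragments of other proteins can match even carefully checked references, inflating one marker severalfold or reversing its trend. For each gene, hits per unit length will be divided by copies per carrier, then by mean hits per unit length across universal single-copy genes. We will claim a treatment effect only if all three agree in abundance, source lineages and direction of change. Otherwise, we will report all three, provisionally preferring the lower, taxonomically plausible estimates.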